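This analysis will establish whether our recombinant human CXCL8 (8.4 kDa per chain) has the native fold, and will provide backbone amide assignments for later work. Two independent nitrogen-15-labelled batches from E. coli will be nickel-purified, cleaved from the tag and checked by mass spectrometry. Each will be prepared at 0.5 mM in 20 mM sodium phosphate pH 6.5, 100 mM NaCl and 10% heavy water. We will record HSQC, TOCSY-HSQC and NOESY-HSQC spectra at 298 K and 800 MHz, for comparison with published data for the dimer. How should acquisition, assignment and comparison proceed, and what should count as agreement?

Aggregates or mixed oligomers could complicate the spectra, but CXCL8 is highly soluble, and 0.5 mM is far above its dimer dissociation constant of roughly micromolar order. Around 90% or more should be dimeric, so we expect one dominant set of peaks from a symmetric 17 kDa species.

We will confirm the 4 Da loss for two disulfides, allowing for labelling, and record HSQC spectra before and after the 3D experiments. Starting mixing times will be about 50 ms for TOCSY and 100 ms for NOESY. Spin systems will be linked through sequential amide and alpha-proton NOEs, which also cover weak TOCSY transfer. Shifts will be referenced to DSS and compared residue by residue, allowing for differences in pH, temperature and terminal residues.

Agreement means superimposable batches, assignment of most of the roughly 67 backbone amides, and shifts mostly within about 0.1 ppm for protons and 0.5 ppm for nitrogen. Together with NOEs showing the three-stranded sheet, C-terminal helix and antiparallel pairing of the first strands, this establishes the native dimeric fold.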